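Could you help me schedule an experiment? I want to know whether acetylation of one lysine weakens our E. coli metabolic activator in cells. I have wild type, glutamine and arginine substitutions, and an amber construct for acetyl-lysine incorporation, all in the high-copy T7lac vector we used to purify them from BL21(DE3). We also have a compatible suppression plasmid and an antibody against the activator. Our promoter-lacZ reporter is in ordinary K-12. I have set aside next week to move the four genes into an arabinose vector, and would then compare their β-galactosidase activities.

Starting with cloning may waste that week, and comparing the variants at one inducer dose could make poor expression look like inhibition by acetylation. A high-copy T7lac plasmid can give IPTG-adjustable expression without T7 polymerase, even exceeding the native level of a scarce regulator. Try the constructs you have first.

1. Confirm that the reporter strain lacks both the activator gene and a functional native lacZ, which IPTG would induce. Transform the plasmids directly, supplying the suppression system and acetyl-lysine for the amber construct.

2. Grow each with 0, 3, 5, 10 and 15 µM IPTG, plus 100 and 1000 µM. Keep the closely spaced low doses, because wild type may need very little. Zero IPTG does not mean zero protein.

3. Harvest at OD600 0.6 and immunoblot every variant, normalizing to total protein. Include the parent strain with its chromosomal gene intact, so your antibody shows the native level.

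4. Pick a dose for each construct that gives equal protein. Amber suppression is inefficient, so that construct may need the top of the range. An early amber codon can leave nothing detectable, even if purification worked. Where matching fails, compare only variants of similar abundance.

5. Measure β-galactosidase at those doses, with empty vector at each one to reveal any effect of IPTG itself.

6. Base your conclusion on acetyl-lysine protein versus wild type at matched abundance. Check the glutamine and arginine variants against those two before treating them as mimics, since they can behave differently in cells and in binding assays.

Support for this shortcut is limited to one regulator, backbone and host, so let your pilot blot decide. Go ahead with subcloning if protein is undetectable or does not respond to IPTG. If you need a true off state, or no more than native levels, use a tightly regulated low-copy or chromosomal construct.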